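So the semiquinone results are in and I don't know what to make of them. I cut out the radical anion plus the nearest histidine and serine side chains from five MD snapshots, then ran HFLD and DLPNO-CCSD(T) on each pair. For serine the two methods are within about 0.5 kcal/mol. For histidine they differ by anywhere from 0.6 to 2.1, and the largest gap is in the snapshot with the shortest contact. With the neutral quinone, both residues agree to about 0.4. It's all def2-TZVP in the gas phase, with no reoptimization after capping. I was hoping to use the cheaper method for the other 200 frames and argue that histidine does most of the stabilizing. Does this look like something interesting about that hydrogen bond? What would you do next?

I wouldn't call it unusual bonding yet. HFLD adds only dispersion to Hartree-Fock, so it misses correlation effects on polarization and charge transfer, which grow in short, ionic hydrogen bonds. That is my best bet, but basis set error also grows at short range.

I'd take the best and worst histidine snapshots, plus one serine, and do the following:

1. Check that the spin stays on the semiquinone, and that histidine protonation and caps are consistent. Compare UHF and E(0) interaction energies too, since open-shell E(0) normally uses quasi-restricted orbitals. Only the dispersion step needs those, so add the dispersion to the UHF interaction energy by default. If ⟨S²⟩ is well above 0.75, also test the quasi-restricted and ROHF totals against DLPNO-CCSD(T).
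2. Rerun both methods with def2-TZVPD or aug-cc-pVTZ, counterpoise and TightPNO. The anion needs diffuse functions, and coupled cluster suffers more superposition error. If the gap collapses, your setup was responsible.
3. If it persists, run a local energy decomposition of the DLPNO-CCSD(T) interaction. Non-dispersion correlation and triples terms that track the gap would confirm HFLD's limitation.

For the 200 frames, calibrate on 15 to 20 spanning the contact distances. Use HFLD if its error is predictable or well below the histidine versus serine difference, and otherwise validate ωB97M-V instead.

To argue for stabilization of the anion, compare each residue's binding to the semiquinone minus its binding to the neutral quinone. Check a few frames with protein embedding, because gas-phase pairs exaggerate ionic interactions.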